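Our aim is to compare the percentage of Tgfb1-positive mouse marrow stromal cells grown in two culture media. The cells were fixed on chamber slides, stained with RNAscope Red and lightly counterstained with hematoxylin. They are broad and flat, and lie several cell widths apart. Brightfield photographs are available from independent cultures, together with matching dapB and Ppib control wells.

Scoring will proceed on the brightfield photographs. Red dots are liable to be missed when small cells with scant cytoplasm crowd their dark nuclei together, as in intact marrow, and that circumstance calls for imaging the precipitate's fluorescence. These cells are large and well separated, so their dots lie against an open expanse of pale cytoplasm and ordinary counting is appropriate.

We will first confirm preserved RNA in the Ppib wells. The dapB wells will be used to set minimum dot intensity, dot size and dots per cell, such that fewer than 1% of control cells qualify. A scorer unaware of the medium will then outline every intact cell in the sampled fields and count its red dots, applying the same criteria throughout.

For each culture, percent positive will equal 100 times the number of qualifying cells divided by the number scored. The media will be compared using independent cultures as replicates. We will summarize dots per cell separately, repeat the comparison with slightly stricter and looser criteria, and show representative fields beside their controls.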